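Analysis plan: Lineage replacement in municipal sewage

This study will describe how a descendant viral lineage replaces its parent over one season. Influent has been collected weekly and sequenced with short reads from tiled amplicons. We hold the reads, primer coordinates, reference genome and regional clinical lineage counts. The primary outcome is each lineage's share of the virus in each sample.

**Estimation.** We will estimate the proportions of individual genomes, or haplotypes, with WEPP and total them by lineage afterward. The reference will be the complete, lineage-labeled mutation-annotated tree for the season, including inferred ancestors.

WEPP will place reads by parsimony, select up to 300 supported nodes and expand these to roughly 5,000 candidates. It will minimize depth-weighted absolute allele-frequency error, merge haplotypes under 0.5% into their nearest candidates, and refit with neighbors of the survivors for up to ten rounds. Final groups will be nonoverlapping and include aliased descendants.

**Rationale.** A single barcode treats every member of a lineage as its root. Real members have further mutations, sometimes shared with a neighboring lineage, which can then receive their abundance. This bias persists at high depth, and bootstrapping conceals it because every replicate uses the same barcodes.

**Verification.** Groups spanned by indistinguishable haplotypes will be pooled. We will test recovery on simulated mixtures of real genomes and compare trends with clinical proportions, allowing about a week's lag.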